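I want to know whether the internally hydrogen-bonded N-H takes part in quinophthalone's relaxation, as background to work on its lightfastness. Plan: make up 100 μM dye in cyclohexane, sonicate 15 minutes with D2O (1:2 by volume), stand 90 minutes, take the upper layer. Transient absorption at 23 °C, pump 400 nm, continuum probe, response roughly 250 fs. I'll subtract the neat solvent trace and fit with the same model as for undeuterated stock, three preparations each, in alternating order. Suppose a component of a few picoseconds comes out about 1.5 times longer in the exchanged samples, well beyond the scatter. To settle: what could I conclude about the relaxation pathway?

Transient absorption follows excited-state populations and spectral shifts, so a component of a few picoseconds could reflect proton transfer, internal conversion or cooling. If the N-H were a spectator, deuteration should leave its time constant almost unchanged. Cooling of a dye this large depends on many modes and on the solvent, so one deuteron is unlikely to slow it by half.

Water exposure is another difference between the samples, and a hydrate might relax differently. However, cyclohexane dissolves only a few millimolar water, making diffusional encounters roughly ten thousand times too slow to matter. A substantial fraction of the dye would have to be complexed beforehand, which is unlikely with so little water competing against an internal hydrogen bond. Residual droplets would mainly add scatter. An H2O-treated sample would check this directly, but should match the stock.

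Exchange could also be incomplete, or partly reversed by moisture during handling. The D2O is in enormous excess, however, and any remaining N-H would pull the ratio towards one. It could hide an isotope effect but could not create one.

The result would therefore be a kinetic isotope effect of about 1.5, possibly an underestimate, on a step comfortably resolved by the 250 fs response. It would support the conclusion that motion of the hydrogen-bonded N-H takes part in that relaxation step. Excited-state intramolecular proton transfer is the natural interpretation, although the ratio alone does not distinguish complete transfer from deactivation promoted by N-H motion, or establish how much this pathway contributes to lightfastness.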